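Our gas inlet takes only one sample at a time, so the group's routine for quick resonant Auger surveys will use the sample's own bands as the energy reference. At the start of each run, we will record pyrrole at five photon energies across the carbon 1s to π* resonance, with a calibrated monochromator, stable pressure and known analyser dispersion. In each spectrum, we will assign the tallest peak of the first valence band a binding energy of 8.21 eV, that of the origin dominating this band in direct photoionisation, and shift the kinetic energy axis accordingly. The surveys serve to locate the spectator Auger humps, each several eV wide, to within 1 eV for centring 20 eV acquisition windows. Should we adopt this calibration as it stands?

The calibration assumes that the tallest peak of the first band remains the vibrational origin on resonance. If it does, assigning it 8.21 eV gives a correct kinetic energy scale. Yet the spectra would look equally well aligned if it did not, because the procedure forces that agreement. The issue is how large an error could be hidden.

There is good reason to expect some error. On resonance, participator decay reaches the same ionic state through a core-excited intermediate whose geometry differs from the ground state. The vibrational envelope can then change with photon energy, making an excited level the tallest peak. However, ring vibrations carry roughly 0.1 to 0.2 eV per quantum, so a maximum displaced by a few quanta would shift the axis by a few tenths of an eV. That would matter for vibrational assignments or measurements of peak dispersion, but it fits within a 1 eV tolerance.

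A larger error would require choosing the wrong feature. Pyrrole's second valence band lies about 1 eV deeper and could become the stronger one on resonance. The rule specifies the first band, however, and direct photoionisation continues to populate it at the leading edge of the valence spectrum. Spectator states lie several eV deeper and cannot take its place. Any carbon 1s line from second-order light would appear at an apparent binding energy of roughly 4 to 5 eV, well clear of the reference, and would move at twice the rate with photon energy.

The remaining question is whether a shift fixed at the valence band carries over to the humps. The calibrated monochromator fixes the reference's kinetic energy, and the known dispersion carries the scale across the spectrum. Stable pressure limits changes in the potentials within the gas, while referencing each spectrum separately absorbs offsets between them.

The expected error is therefore a fraction of an eV, in locating humps several eV wide within 20 eV windows. It would not change what those windows capture, and exchanging samples to admit a reference gas would buy accuracy the surveys do not need. The calibration should be adopted as it stands for these surveys.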